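A molecule taken out of its usual company often binds worse, because its neighbours were adding contacts or holding it in shape. I have been reading about two likely examples.

A nanobody, which is a small antibody fragment, can recognise the histones H2A and H2B together yet ignore each purified alone. On a blot of cell extract the two probably pair up again. Testing them singly rejects the true target.

In yeast two-hybrid tests, which report binding in the nucleus, people trim off a protein's membrane anchor for convenience. Real interactions can vanish, possibly because the anchor positions the partners. Both times, the tidier preparation undersells the interaction.

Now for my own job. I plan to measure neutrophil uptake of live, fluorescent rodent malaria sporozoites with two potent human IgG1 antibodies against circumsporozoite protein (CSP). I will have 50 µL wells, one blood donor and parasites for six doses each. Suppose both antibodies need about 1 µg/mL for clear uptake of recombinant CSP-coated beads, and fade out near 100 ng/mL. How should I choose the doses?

My only guide to dose comes from a component removed from its surface, and such components tend to need more of their partner. Bead-bound CSP is my lone histone or anchorless protein, and the parasite is the intact version. Its dense coat may cluster antibodies better, though that is unproven and handling differs too. Borrowing the bead range would probably put every well too high.

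Unlike those cases, the beads still give a signal, so what I must correct is the scale. The size of the gap has to be known: live sporozoites can be taken up robustly at 5 ng/mL, twentyfold below the bead floor. I will centre on low ng/mL, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL, with 10,000 parasites per well. The midpoint is unknown, so if uptake is uniformly high against the no-antibody control, I will shift lower.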